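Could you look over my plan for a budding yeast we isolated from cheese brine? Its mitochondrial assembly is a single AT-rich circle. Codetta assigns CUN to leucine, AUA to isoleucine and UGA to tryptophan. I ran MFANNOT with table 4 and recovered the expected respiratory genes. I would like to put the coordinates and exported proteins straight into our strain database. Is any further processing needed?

The leucine assignment for CUN, together with your other two assignments, shows that table 4 fits this yeast. Extra processing is needed for yeasts such as Saccharomyces, whose own code, table 3, lets MFANNOT start genes too early at AUA. Their genes must be located under table 4 and translated separately. Your run never used table 3, and one table serves both purposes for you.

Keep the coordinates and proteins from this run. Make the routine comparison with curated homologs for truncations, readthroughs and intron errors, then load them into the database.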